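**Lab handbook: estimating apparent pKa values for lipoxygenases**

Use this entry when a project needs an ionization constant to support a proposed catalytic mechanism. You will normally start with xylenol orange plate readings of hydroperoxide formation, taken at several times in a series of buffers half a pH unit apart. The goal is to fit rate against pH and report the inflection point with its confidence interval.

1. Run standards and blanks in every reaction buffer at every pH. Even with excess acid, color yield can change about twofold across a series, so a shared curve can shift or create an inflection.
2. Fit each linear slope yourself, because the effect's size is only thinly documented.
3. Subtract the no-enzyme absorbance from each reading, then divide by its matching slope. Subtraction alone corrects only the background.
4. Fit rates and then pKa from these concentrations. A narrow confidence interval cannot rule out calibration bias.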